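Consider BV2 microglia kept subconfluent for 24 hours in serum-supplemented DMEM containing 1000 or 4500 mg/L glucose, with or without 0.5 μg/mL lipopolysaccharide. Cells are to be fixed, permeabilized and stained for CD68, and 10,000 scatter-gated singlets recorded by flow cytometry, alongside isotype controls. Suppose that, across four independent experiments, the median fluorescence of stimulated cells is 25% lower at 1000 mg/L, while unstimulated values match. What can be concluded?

The two media contain about 5.5 and 25 mM glucose, so the first question is whether the lower supply runs out when lipopolysaccharide increases glycolysis. A typical 2 mL well starts with about 11 μmol. As a rough estimate, an average of 300,000 cells consuming 0.3 to 0.7 pmol each per hour would use 2 to 5 μmol in 24 hours, leaving around 3 to 4.5 mM. Exhaustion would require at least twice the upper demand. That is possible in crowded wells with little medium, but unlikely in ordinary subconfluent cultures.

Slower growth or death might also seem to explain a lower signal. However, fluorescence is measured per cell in a fixed number of singlets, so having fewer cells does not itself lower the median. Scatter gating removes most debris and badly shrunken cells. Some dying cells could remain, but shifting the median by 25% would take a substantial dim population, far more than a few percent. Selective death on that scale is unlikely with several millimolar glucose still available. Matching unstimulated values also argue against general damage or a staining difference, although they cannot alone exclude stress specific to stimulation.

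The media additionally differ by about 19 mOsm, roughly 6% of their osmolarity. This is a mild change that leaves baseline CD68 unaffected, making it a less likely explanation than glucose availability, though a mannitol control would be needed to separate them formally.

The straightforward reading stands: after 24 hours of lipopolysaccharide stimulation, BV2 cells have about 25% less CD68 staining per cell in medium starting at 1000 mg/L glucose than at 4500 mg/L, with no detectable baseline difference. Because the cells were permeabilized, this reflects total CD68, much of it lysosomal. It supports a glucose-dependent CD68 response, without establishing altered phagocytosis or general inflammatory activity. The lower concentration is near normal blood glucose, so it should not be described as starvation.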